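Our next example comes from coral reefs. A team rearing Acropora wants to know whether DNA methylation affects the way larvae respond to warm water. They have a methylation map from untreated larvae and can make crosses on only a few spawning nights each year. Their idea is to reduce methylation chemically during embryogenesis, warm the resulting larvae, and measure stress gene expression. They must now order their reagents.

Most of us would order one familiar cytidine analog and hope to halve methylation. That could waste the season. Zebularine, for instance, is usable in the worm Owenia, though it barely lowers methylation, yet is highly toxic to Nematostella embryos, as are decitabine and 5-azacytidine. That anemone tolerates GSK-3484862 and loses most of its methylation. Even so, kinship guarantees nothing for coral.

Spend the first spawning on a comparison. Give at least three independent crosses GSK-3484862 around 5 µM, zebularine at 10, 25, 50 and 100 µM, and matching solvent treatments. Watch cleavage, gastrulation, survival and planula shape. Then read the proportion of CpG calls that are methylated, using shallow enzymatic methyl sequencing with conversion controls.

You want the gentlest dose that repeatedly lowers that proportion while embryos still gastrulate and pattern. Let its observed loss, d, set your replication: about 8(s/d)² + 2 crosses give 80% power, with s the standard deviation of within-cross differences.

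Recheck global methylation when you warm the larvae. And remember that drugs can induce stress genes themselves, so causation needs independent support.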